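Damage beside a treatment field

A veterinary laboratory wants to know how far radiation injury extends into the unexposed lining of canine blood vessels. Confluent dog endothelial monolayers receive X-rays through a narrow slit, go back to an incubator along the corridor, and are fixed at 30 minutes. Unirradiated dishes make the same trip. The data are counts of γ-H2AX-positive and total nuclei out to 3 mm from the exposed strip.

Such counts probably arise from a relay, in which cells regenerate the signal through ATP release, IP3 and calcium. Released messengers collect in the still layer above the monolayer. Carrying a dish likely dilutes them more than it improves their delivery, so damage can fall even millimetres from the strip. The laboratory's figures are therefore probable underestimates. Its shams cannot correct them, because they had no radiation-induced signal to lose.

To measure the undisturbed response, keep dishes warm and motionless from exposure until fixation, with no medium change. Locate the strip with radiosensitive film under the dish, placing the border at two thirds of maximum intensity. In each distance bin, calculate 100 × positive nuclei / total nuclei and subtract the sham percentage.

If routine work requires carrying, fix carried and stationary dishes at the same time after exposure, each with its own shams. The bias is the stationary excess minus the carried excess over a band chosen beforehand. Evidence for this effect is slender and may not extend to canine cells, so measure its size locally.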